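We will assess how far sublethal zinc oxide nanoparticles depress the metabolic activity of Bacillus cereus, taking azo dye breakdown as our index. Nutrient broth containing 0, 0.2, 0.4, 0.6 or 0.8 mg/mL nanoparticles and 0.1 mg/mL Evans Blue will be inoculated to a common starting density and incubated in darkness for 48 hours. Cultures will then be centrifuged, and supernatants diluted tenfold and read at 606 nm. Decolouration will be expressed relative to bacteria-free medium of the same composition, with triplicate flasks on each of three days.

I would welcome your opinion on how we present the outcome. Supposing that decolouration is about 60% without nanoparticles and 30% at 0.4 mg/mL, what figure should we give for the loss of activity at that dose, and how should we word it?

Let's start with what each flask is compared against. Zinc oxide can adsorb this anionic dye, but each dose has its own bacteria-free reference, so that loss is largely accounted for. Cancellation needn't be perfect, since the particles also change how much free dye we start with. If they bound roughly a tenth, our 30% would represent 27% of the dye added, which barely changes the conclusion.

Could the dye or its products inhibit the cells? Every culture starts with the same concentration, only about 0.1 mM, and the controls clear 60%, so severe inhibition is unlikely. To create this difference, the dye would have to be much more harmful alongside zinc oxide, and we have no reason to expect that. Product inhibition would, if anything, weigh more on the controls.

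We should also remember that equal inocula needn't give equal biomass over 48 hours. Our index therefore describes the whole culture, including any slower growth, which suits the question provided we don't claim a per-cell rate.

We can report a 50% relative loss, calculated as (60 − 30)/60. We would write: "At 0.4 mg/mL, zinc oxide nanoparticles reduced 48-hour Evans Blue decolouration, our index of culture metabolic activity, by about 50% relative to untreated cultures (from 60% to 30%, a fall of 30 percentage points)."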